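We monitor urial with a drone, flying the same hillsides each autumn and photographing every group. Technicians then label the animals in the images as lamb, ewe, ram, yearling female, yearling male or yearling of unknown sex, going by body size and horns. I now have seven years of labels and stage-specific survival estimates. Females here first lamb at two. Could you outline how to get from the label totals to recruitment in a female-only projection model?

The essential move is to put every yearling in your ratio's denominator and then reconstruct that total inside the model. In photographs, as through binoculars, yearlings of either sex can pass for ewes. The share mislabeled is unknown and can change between flights, so having yearling labels does not make lambs per ewe dependable.

1. Examine the yearling totals. With comparable coverage, yearling females should number about half of last autumn's lambs multiplied by their subsequent survival. Frequent zeros or deficits point to mislabeling, though only indirectly. Balanced male and female totals offer little reassurance, since both can be depleted.

2. For each year, take R = lambs / (ewes + yearling females + yearling males + yearlings of unknown sex). Moving an animal between these labels leaves R unchanged.

3. Set female lambs to 0.5 × R × (A + 2Y). A and Y are modeled adult and yearling females in the same autumn as the lambs. The 0.5 selects daughters, and the 2 supplies the yearling males that your model lacks.

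4. Write the top row as [2 × 0.5 × R × SL, 0.5 × R × SY, 0.5 × R × SA], using annual lamb, yearling and adult survivals and the coming autumn's R. The lamb column is doubled because its survivors will be photographed as yearlings. This does not mean that they breed.

5. Test the code on an imaginary herd of 150 adult ewes, 25 yearlings of each sex and 80 lambs. R is 0.40, and 0.40 × (150 + 50) restores all 80 lambs, or 40 females. Applying R to adults alone would give just 60 lambs.

Doubling presumes that flights encounter equal numbers of male and female yearlings. If independent information says otherwise, substitute one plus the number of yearling males per yearling female. Lambs hidden from the camera remain uncorrected.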